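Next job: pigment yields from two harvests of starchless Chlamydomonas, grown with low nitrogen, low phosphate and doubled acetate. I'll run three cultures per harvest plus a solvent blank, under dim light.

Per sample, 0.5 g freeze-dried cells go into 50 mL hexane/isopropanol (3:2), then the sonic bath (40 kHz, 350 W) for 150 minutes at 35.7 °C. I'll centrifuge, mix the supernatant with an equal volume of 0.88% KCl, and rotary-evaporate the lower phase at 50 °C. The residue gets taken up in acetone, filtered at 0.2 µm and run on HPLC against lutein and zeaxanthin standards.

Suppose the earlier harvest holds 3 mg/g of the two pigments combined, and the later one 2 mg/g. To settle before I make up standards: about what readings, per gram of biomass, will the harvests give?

Adding aqueous KCl splits hexane/isopropanol into two layers. Hexane, at about 0.66 g/mL, floats and carries the lipids and carotenoids. The lower layer is water, salt and most of the isopropanol. Keeping the lower phase suits a chloroform extraction, but here it means discarding the pigments.

Could enough lutein and zeaxanthin enter the wash to give a useful reading? Each has two hydroxyls, but they are still C40 lipids, and a salty layer containing only roughly a quarter isopropanol will hold very little. Incomplete extraction or degradation during the long, warm sonication might trim recovery, but that is minor beside collecting the wrong layer.

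As written, both harvests will read near zero mg/g, possibly below quantification, and any traces won't reliably reflect the 3:2 ratio. The residue will be mostly KCl.

I'll instead collect the coloured upper phase, re-extract the lower with hexane, and evaporate the pooled upper layers. Readings should then approach 3 and 2 mg/g, less recovery losses. That is at most 1.5 and 1.0 mg per sample, or 150 and 100 µg/mL combined in 10 mL acetone, so standards spanning 0.5–20 µg/mL will suit tenfold dilutions.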